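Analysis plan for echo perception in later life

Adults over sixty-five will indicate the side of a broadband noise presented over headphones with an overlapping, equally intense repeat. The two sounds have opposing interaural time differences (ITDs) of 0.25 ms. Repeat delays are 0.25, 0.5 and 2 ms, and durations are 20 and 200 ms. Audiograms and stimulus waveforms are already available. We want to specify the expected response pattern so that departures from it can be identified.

Even steady noise fluctuates deeply within each cochlear band, and in these mixtures momentary ITDs tend to indicate the lead during envelope rises and the lag during falls. Long-term phase averages this away.

We will therefore extract Hilbert envelopes and instantaneous ITDs from gammatone bands spanning 0.2–1.5 kHz. Envelope slopes, standardized over the overlap per band and ear, give z. Each instant's weight is the product of both ears' 1/(1+exp(−z)). Weighted ITD histograms, pooled over bands and about 100 tokens, will estimate timing bias.

The predicted side depends first on levels across all frequencies f. For delay D and ITD magnitude T, lead-side and lag-side gains are 2|cos(πf(D+T))| and 2|cos(πf(D−T))|. We predict lag responses at 0.25 ms, where level differences agree, and lead responses at both longer delays, where they alternate. Relying on 500–750 Hz would misclassify ordinary lead responses at 0.5 ms as abnormal.

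Subtracting responses to independent-noise controls will estimate the overlap's contribution, which should grow with duration. The mechanism is unproven and hearing loss may narrow the audible band, so we will pilot with younger and older listeners.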